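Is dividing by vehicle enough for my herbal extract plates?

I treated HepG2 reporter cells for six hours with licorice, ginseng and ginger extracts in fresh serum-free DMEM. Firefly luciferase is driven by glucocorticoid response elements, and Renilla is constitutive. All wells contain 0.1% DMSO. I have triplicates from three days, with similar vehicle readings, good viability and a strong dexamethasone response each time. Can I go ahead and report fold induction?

Yes, the standard calculation suits your experiment.

The time to worry about dosing in fresh DMEM is when you are measuring the aryl hydrocarbon receptor (AhR). The medium itself activates that receptor, possibly through tryptophan products, and can raise its reporter signal by a couple of orders of magnitude even after dark storage. Fetal bovine serum dampens the effect erratically. Short AhR exposures are therefore better done in phosphate-buffered saline or pure adult human serum.

Your luciferase is driven by glucocorticoid response elements, however, so it reports on a different receptor. AhR agonists in the medium do not switch on that construct, and you have no reason to move your cells into saline.

Divide firefly by Renilla for each well, then divide that ratio by the mean vehicle ratio from the same plate. Average the triplicates to obtain one value per day, and report the mean and spread of the three daily values. Show dexamethasone and viability alongside the extracts, and state the doses, medium and exposure time.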